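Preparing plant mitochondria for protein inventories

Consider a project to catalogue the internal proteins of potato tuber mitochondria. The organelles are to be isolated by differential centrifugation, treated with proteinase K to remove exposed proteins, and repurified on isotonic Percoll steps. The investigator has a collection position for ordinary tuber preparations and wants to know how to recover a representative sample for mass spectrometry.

The significant detail is that proteolysis precedes the gradient, whereas the collection position comes from undigested material. Buoyancy depends on mass per volume, and organelles can band denser despite losing material. Bead-purified Acanthamoeba mitochondria do so: brief proteinase K exposure moves their main band from 25%/35% to 35%/50% Percoll, yet electron microscopy shows two apparently intact membranes. Collecting by habit misses them.

The effect is not established for plants or for bead-free preparations, so the tuber protocol needs its own check. Divide one isolate into digested and enzyme-free halves, and give them the same buffers, warming and centrifugation. Prepare matched gradients with a dense floor, using 2 mL of 50% Percoll under 2 mL of 35% and 4 mL of 25%, all at 0.28 M sucrose. Centrifuge in swinging buckets at about 42,000 g for 60 minutes at 4 °C.

Record the bands before unloading, retain both interfaces, and assay each for a matrix marker such as fumarase. Position by itself indicates neither purity nor breakage. Let the marker distribution in the digested half set the collection point for the inventory.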